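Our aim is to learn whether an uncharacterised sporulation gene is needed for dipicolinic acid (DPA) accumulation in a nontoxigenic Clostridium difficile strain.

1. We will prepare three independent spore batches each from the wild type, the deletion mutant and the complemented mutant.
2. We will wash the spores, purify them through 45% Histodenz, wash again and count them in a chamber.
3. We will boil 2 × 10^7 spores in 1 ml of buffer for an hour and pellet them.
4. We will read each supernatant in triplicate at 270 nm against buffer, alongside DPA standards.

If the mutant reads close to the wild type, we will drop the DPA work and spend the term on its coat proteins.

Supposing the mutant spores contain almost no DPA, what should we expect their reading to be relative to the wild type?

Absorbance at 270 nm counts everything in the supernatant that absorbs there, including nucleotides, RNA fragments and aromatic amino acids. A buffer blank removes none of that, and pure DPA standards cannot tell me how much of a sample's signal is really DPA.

Is the DPA signal large enough to swamp that background? At a few tenths of a femtomole per spore, 2 × 10^7 spores in 1 ml give roughly 5 to 10 micromolar DPA, or an absorbance of a few hundredths. Just one microgram per millilitre of nucleic acid contributes about 0.02. Nor need the mutant share the wild type's background, since its spores may differ in composition or in what they carry through purification. Such material could be present before any heating. Triplicates would only repeat the error, and complementation would not expose it if all three strains read alike.

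A mutant with almost no DPA could therefore read close to the wild type, or even above it. I cannot predict the ratio, and I would not drop the DPA work on a similar reading. I would hold an equal aliquot of every batch unboiled at 37°C, to see how much absorbance boiling actually adds. Then I would measure both supernatants by terbium fluorescence, which is far more selective for DPA, and let that result decide the term.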